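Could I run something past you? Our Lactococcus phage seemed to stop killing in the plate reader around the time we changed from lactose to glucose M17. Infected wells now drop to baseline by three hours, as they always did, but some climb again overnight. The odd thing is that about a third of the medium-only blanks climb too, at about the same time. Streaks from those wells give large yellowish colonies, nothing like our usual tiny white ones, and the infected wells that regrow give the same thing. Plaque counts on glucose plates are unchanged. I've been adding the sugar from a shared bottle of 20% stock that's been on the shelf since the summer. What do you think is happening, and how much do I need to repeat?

You have a contaminant, most likely from the shared glucose, and your phage looks fine. Killing at three hours and plaque counts are unchanged, and resistant Lactococcus wouldn't explain growth in blanks or those large yellow colonies. A light contaminant load would seed only some wells and show up late.

1. Set the bottle aside and warn its other users. Make fresh 20% glucose, filter-sterilise it into small aliquots, and discard any medium made with the old stock.

2. To confirm the source, incubate about 24 wells each of fresh M17 with old glucose, new glucose and no sugar for 24 to 48 hours at your usual temperature. Growth only with the old glucose settles it. If all three grow, suspect the M17, plates or pipetting.

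3. Restart the host from a freezer stock that predates the switch, and refilter and sterility-check any lysates made with that glucose.

Repeat any runs since the switch whose overnight data you need, including regrowth, resistance or endpoint OD, because clean blanks don't guarantee that the other wells were clean. The plaque counts can stand if the lawns looked normal, and so can the first three hours of the curves, provided the blanks were still flat and one clean run in triplicate matches them. Any later regrowth with clean blanks and tiny white colonies is worth testing for real resistance.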